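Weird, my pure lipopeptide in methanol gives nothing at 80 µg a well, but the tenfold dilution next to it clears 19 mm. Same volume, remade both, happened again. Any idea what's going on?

You've probably overshot its active range in agar. A hydrophobic peptide's zone can peak at a modest dose and vanish at a higher one. Your working dilution shows that the stock is active and the lawn sensitive.

Why this happens isn't established. A solubility limit or ordinary micelles would tend to make the zones level off. One possibility is that, as the methanol soaks in or evaporates, the concentrated peptide aggregates into a form that stays at the well wall. Another is a protective response from the cells. Look for a film or white rim in the 80 µg well under side lighting.

If you made the dilution in water or buffer, the wells differ in solvent too. Neat methanol creeps and evaporates quickly, which can strand the peptide, while a mostly aqueous sample carries it into the agar. The fix is to use the same solvent mixture throughout. If the compound is a salt or carries residual acid from purification, the stronger sample could also shift the local pH enough to reduce its solubility, so check a little diluted in water and buffer it if needed.

Run a twofold series from 80 down to about 0.6 µg per well, all in methanol at the same volume, with a methanol blank. Space the wells generously, and go lower if the last still inhibits. If your original dilution was aqueous, include that too. Zones that grow and then collapse confirm a dose effect, while a difference between matched doses points to the solvent. Alongside, add each concentration to a little broth and watch for cloudiness. You can also rinse an old 80 µg well with methanol and test the rinse neat and diluted tenfold, since recovered activity suggests that the compound stayed put.

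Work in the range where zones increase with dose, and fit curves only there. Report the lowest active, best and highest active doses, along with the blank wells. Should you need higher doses, try a DMSO stock with a matching blank. For a potency figure, use a broth microdilution MIC in polypropylene plates, reading every concentration. If high concentrations still inhibit there, delivery through agar is the likely problem.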